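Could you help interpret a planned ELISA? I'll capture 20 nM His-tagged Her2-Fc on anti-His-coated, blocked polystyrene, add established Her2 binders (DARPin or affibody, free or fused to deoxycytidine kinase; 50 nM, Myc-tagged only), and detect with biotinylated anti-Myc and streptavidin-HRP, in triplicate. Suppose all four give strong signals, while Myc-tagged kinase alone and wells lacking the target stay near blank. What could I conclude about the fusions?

A signal in this format requires Myc-tagged protein to stay in the well through the washes. The anti-His coating could capture a His-tagged binder directly, but yours carry only Myc, and the blank wells without target confirm that they do not stick to the antibody, blocker or plastic. The kinase-only result shows that the enzyme portion does not bind Her2-Fc.

The Fc portion is also present in the positive wells, but two unrelated, established Her2 binders would each have to lose their usual specificity and acquire Fc binding on fusion for that to mislead you, which is very unlikely. A single 50 nM concentration may well saturate the target, and the kinase is dimeric, so similar signals need not mean identical affinities.

You can conclude that both the DARPin and the affibody retain Her2 binding when fused to deoxycytidine kinase, and that the binding comes from those targeting modules.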